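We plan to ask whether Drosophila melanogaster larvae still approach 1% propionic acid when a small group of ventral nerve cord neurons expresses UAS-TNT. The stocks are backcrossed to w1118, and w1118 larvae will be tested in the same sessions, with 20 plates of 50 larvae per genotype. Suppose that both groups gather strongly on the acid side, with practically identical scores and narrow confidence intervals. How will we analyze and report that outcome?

Each score comes from one plate on which larvae crawl freely for five minutes. We count those in the odor zone, O, and those in the solvent zone, S, and calculate (O − S)/(O + S). The plate is the unit of analysis.

A low score would need care. At this dose and on this background, UAS-TNT controls can themselves be weakly attracted despite backcrossing. Attributing a reduction to silencing therefore takes a dose that clearly attracts the controls, with silenced larvae scoring below both active TNT without a driver and the driver with inactive TNT.

In the outcome supposed here, however, the silenced larvae are as strongly attracted as the w1118 larvae tested beside them. There is no reduction to assign to the wrong cause, and so no reason to raise the concentration.

We will report both means and their difference with its confidence interval, limiting the claim to the tested dose because other doses may recruit other pathways. We will keep 1% and conclude that attraction is intact at that concentration.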